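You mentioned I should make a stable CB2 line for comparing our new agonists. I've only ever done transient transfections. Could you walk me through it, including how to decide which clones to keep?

You transfect as usual, select with antibiotic, then grow up single cells, which takes about two to three months. I'd use CHO-K1 cells and human CB2 in a selectable vector, ideally with an N-terminal HA tag.

- Run a kill curve on untransfected cells. For G418, try 200 to 1,200 µg/mL and take the lowest dose that kills everything in 7 to 10 days.
- Transfect, then split 1:10 into antibiotic after 48 hours. Feed every three days for about two weeks, until an untransfected control has died.
- Freeze some surviving pool, then seed three 96-well plates at 0.5 cells per well. Mark wells with single colonies.
- Expand about 24 clones and screen by anti-HA staining or inhibition of forskolin-stimulated cAMP by CP55,940.
- Run full curves on the best six, including a partial agonist, with parental cells as a negative control.

Keep clones with normal growth, a reproducible window and responses blocked by SR144528. Favour low to moderate expression, where the partial agonist stays clearly partial, because spare receptors exaggerate potency and hide efficacy differences. Freeze two or three early, maintain them in half-strength antibiotic and recheck responses after ten passages.

If Flp-In T-REx cells are available, they spare you most clone screening, and inducible expression helps if CB2 expression keeps fading. For a rough early ranking, the pool will often do.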